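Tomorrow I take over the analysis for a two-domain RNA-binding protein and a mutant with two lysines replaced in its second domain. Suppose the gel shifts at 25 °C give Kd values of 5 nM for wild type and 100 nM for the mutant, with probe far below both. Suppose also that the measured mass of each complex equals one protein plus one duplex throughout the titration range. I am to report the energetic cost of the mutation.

My first question is whether the two constants describe the same kind of reaction. That can fail: purified human TRBP with lysine-to-alanine changes in either binding domain holds siRNA less tightly, yet forms a single slow complex that gets heavier with added protein. With only bands to go on, I would want gel filtration at several concentrations, alongside wild type, before calculating anything.

Here the masses already settle it. Both complexes remain 1:1 over the range used for fitting, so each Kd describes one protein binding one duplex. More sizing would answer the same question again.

I can therefore use the ordinary relation, ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. At 298 K, RT is 0.592 kcal/mol. The ratio would be 100/5 = 20, whose natural logarithm is about 3.00, giving roughly 1.8 kcal/mol. The positive sign means that the mutant binds less favorably.

With those values, I'll carry through the uncertainties from the fits and report that the substitutions cost about 1.8 kcal/mol of binding free energy.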